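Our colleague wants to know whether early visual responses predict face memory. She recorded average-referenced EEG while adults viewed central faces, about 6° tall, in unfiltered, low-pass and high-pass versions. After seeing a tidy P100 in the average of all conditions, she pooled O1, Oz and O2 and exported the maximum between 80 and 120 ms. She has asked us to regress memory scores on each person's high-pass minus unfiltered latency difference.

The regression should wait, because the high-pass latencies may not belong to a P100. Small, central high-pass faces can drive all three of her electrodes negative in that interval. Her script could then return a boundary or a rebound, while the two positive conditions keep the combined waveform looking normal.

She should remeasure every condition at PO7 and PO8. The reversal is not reported consistently across labs, so she should first plot each condition separately at all five sites, with scalp maps near 100 ms. A site qualifies only if it has a positive-going peak in all three conditions.

Her window also needs changing. The high-pass P100 may be earlier or later, and smaller or larger, than the others. She should start with 60 to 140 ms and extend it for all conditions until every peak has room on both sides. She can then take each person's highest local maximum per condition and electrode, flag absent peaks, and confirm that the picks precede the N170. Those latencies can supply her difference scores.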